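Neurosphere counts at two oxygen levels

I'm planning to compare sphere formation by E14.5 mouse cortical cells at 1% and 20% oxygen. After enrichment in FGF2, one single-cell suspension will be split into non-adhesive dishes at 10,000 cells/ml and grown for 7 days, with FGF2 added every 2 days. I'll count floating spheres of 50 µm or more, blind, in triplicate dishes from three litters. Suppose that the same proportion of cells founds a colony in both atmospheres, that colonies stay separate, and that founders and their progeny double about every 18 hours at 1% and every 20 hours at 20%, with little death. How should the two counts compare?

Picture a founder settling into its dish. Over the first few hours its medium equilibrates with the incubator, and it then divides for a week. At 1% it gets brief pulses of oxygen when you add FGF2, but these are short interruptions, and your assumed doubling times already describe its overall growth.

What could matter is whether its slower counterpart at 20% builds a sphere large enough to count. With cells roughly 10 µm across and loosely packed, a 50 µm sphere needs about 80 cells, or a little over six doublings. That takes about 4.7 days at 1% and 5.3 days at 20%. By day 7, the colonies have roughly 650 and 340 cells and measure about 100 and 80 µm. Even at 20%, a founder could pause for over a day and a half and still qualify, so the cutoff should lose only stragglers. A few minutes in room air during counting won't change a sphere's size.

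You should get about equal counts, with at most a slight excess at 1% from late starters. The growth advantage will show in size, with spheres at 1% roughly a quarter wider and holding nearly twice as many cells, so record diameters too.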